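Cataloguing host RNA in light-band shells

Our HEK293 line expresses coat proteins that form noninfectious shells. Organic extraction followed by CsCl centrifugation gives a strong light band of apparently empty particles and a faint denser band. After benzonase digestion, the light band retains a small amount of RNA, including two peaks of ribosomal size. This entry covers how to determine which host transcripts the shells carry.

1. Prepare equal numbers of producing and empty-vector cells side by side, ideally on three occasions. This comparison matters most, because cellular RNA can survive extraction, banding and benzonase with no capsid present.

2. Line up the tubes and harvest the mock wherever the producing sample has a band, visible material or not. Background depends on density, and neither buffer nor whole-cell RNA reproduces it.

3. Keep dialysis, digestion, extraction and sequencing identical. Write down yields, since autoscaling makes trace RNA look substantial.

4. Test each band against its mock in edgeR. Enrichment is roughly particle counts per million (CPM) divided by mock CPM. Start with CPM above 1 in at least two samples, Benjamini–Hochberg adjusted p below 0.01, enrichment of at least eightfold and mean particle log2 CPM above 0.5. Use stricter cutoffs if mock-versus-mock comparisons produce hits.

5. Measure candidates and rRNA by RT-qPCR in equal fraction volumes, because matching read proportions can hide different amounts.

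6. Sequence total RNA from both cultures, since abundance or induction can mimic selectivity.

7. Inspect shell and mock fractions by electron microscopy for cellular complexes. Classify at least 100 particles per preparation as full, empty or indeterminate, because a few full ones could supply much of the RNA. Reband and remeasure RNA per unit of capsid protein. A steep drop points to carryover.

8. Open the shells and repeat the digestion, since enrichment alone does not establish enclosure. Give the mock the same treatment, which may also expose RNA in cellular complexes.

9. Record unenriched species, including rRNA, as not distinguishable from background. They are no evidence of trapped ribosomes, although nonselective capture is not excluded.

The evidence behind this procedure is narrow, and the carrier of the background is unknown. Run fresh mocks whenever the cells or purification change.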